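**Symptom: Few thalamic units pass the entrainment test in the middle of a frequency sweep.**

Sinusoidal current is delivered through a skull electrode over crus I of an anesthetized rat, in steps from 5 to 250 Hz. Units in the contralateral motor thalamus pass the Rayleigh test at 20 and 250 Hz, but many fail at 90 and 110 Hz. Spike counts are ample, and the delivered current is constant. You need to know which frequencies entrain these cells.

**Remedy:** Look for two peaks about 180° apart in each unit's phase histograms. They are common where cerebellar stimulation is most effective, and their vectors cancel, so the Rayleigh test can reject a tightly locked cell as unresponsive. At every frequency, take the N spike phases θ and compute both |mean(exp(iθ))| and |mean(exp(2iθ))|. Doubling superimposes the peaks. Accept a response if the larger score clears the conservative threshold 4.2/√N, and call it bimodal if that score is the doubled one. Compare spike waveforms across phases, since stimulus artifact can imitate this pattern.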